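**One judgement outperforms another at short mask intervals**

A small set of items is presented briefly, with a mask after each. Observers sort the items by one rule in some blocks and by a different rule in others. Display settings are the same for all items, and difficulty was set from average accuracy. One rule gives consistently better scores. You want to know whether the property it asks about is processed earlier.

**Possible cause.** The mask may hide some items better than others. If those items share an answer under one rule, giving that answer on unseen trials raises the score. A rule that divides them between answers gets no such benefit. Average accuracy cannot reveal this, so measure and equalise each item's detection.

**Remedy.**

1. Run a present/absent test with your mask and 50% blanks. Interleave all items at target-to-mask onset intervals from chance to ceiling. Jitter the mask so overlap gives no reliable cue.
2. Using the shared blanks, compute d′ = z(hit rate) − z(false-alarm rate) for each observer, item and interval. Bootstrap confidence intervals.
3. Examine intermediate intervals, because floor and ceiling conceal differences. Note whether the faintest items share a response.
4. Alter individual contrasts or stroke widths, change the mask, or replace items until detection is similar. Retest.
5. Estimate the remaining gain as (c − 0.5)(b − a)/2. Here a and b are the probabilities of seeing two equally frequent categories, and c is how often the first is guessed on unseen trials. It should be small beside your expected effect.
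6. Repeat the experiment at common intervals that keep both rules off floor and ceiling. Hold each item's settings constant across rules, include a detection block, and inspect errors by item.
7. Fit each observer with accuracy = s + (1 − s)g, where s = 1 − exp(−(interval/α)^β) and g is that task's probability of guessing the item's correct answer. Use a common β, and give blanks their own curve for seeing absence. Compare one α per item, shared across tasks, against one α per task by AICc. If the item version wins, the gap need not reflect different processing.

**Limits.** Evidence for this explanation is slim and matching is untested, so check whether your gap changes afterwards. Matching does not equate the features each rule needs, and U-shaped masking requires another curve.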